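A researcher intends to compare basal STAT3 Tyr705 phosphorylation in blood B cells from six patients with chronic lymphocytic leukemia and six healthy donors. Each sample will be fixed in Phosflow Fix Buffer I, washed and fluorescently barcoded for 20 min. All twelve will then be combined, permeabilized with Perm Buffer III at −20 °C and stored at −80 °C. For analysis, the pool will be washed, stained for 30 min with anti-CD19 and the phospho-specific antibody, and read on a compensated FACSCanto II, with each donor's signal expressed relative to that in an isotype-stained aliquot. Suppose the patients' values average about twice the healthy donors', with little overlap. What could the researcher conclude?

Fixation preserves each cell's phosphorylation state, and barcoding gives each donor's cells a distinct fluorescent signature, so that they can be mixed and later separated in the analysis. The methanol-based buffer then lets the antibody reach phosphorylated STAT3, CD19 identifies the B cells, and the isotype aliquot provides each donor's background.

Day-to-day changes in staining or cytometer response could create a difference if patients and controls were run separately. Here all twelve are permeabilized, stored, stained and acquired together, so any such shift is shared and cannot explain a twofold separation between the groups.

The researcher can conclude that basal STAT3 Tyr705 phosphorylation is higher in these patients' circulating B cells, which will be mostly leukemic, than in the healthy donors' B cells, with about twice the signal relative to background. The limited overlap indicates that the difference is fairly consistent across donors, although six per group gives only a rough estimate of its size in the disease generally.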